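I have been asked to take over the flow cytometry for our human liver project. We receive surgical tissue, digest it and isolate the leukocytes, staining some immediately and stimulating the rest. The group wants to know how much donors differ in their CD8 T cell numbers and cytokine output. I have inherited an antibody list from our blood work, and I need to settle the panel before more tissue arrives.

The line I need to change is the one that puts CD14 in the dump. In liver, real CD8 T cells can carry CD14, apparently picked up from myeloid neighbours, and they are especially strong cytokine producers. I might discard under a tenth of one donor's CD8 cells and nearly half of another's, distorting the very differences we want to measure.

So CD14 gets its own detector, while CD19 stays in the dump. After Fc blocking and staining, I will gate lymphocytes, tight singlets and live CD45-positive, dump-negative, CD3-positive, CD8-positive cells. Scatter and CD3 will deal with monocytes. Only then will I look at CD14, against a fluorescence-minus-one control, and report the total alongside both subsets.

Could the positives be T cells stuck to monocytes? I will check that their size, CD45 and T-cell receptor staining match the other CD8 cells.

Labs disagree about how common this subset is, and ours may be small. I will measure it in each donor's freshly stained cells to find out.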